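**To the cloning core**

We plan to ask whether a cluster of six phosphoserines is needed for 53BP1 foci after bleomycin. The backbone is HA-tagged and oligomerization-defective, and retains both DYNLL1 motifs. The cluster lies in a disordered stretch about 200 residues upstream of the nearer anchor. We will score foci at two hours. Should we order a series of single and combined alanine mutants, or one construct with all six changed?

**Reply**

Removing phosphosites from a protein with short binding motifs can cost it a partner too, making the phosphates seem more important than they are. For that to happen through a motif, a substitution must fall in the segment the partner holds. In 53BP1, an alanine five residues before an anchor weakens DYNLL1 binding, probably for this reason, and adds to damage in the second motif.

DYNLL1 holds only about eight residues per motif, however, and your cluster is some 200 away. Both footprints remain whole. Order the single six-alanine construct, and compare its foci with the parent's at matched expression.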